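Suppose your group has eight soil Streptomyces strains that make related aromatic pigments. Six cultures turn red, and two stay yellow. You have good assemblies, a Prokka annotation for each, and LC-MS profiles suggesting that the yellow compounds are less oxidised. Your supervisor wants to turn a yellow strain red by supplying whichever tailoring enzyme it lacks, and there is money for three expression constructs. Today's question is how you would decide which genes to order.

Your order depends on a list of missing genes, so let's think about who decided they were missing. Most of you would load the Prokka files into antiSMASH. But Prokka finds RNAs first, and by default it throws away coding sequences that overlap them. One dubious tRNA, even on the other strand, can cost you a whole enzyme. Switching on gene finding in antiSMASH won't help, because it skips records that already have genes. You could spend months giving a strain something it already owns.

So, above all, start from the bare DNA:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir yellow1 yellow1.fasta`

Prodigal now calls the genes without that filter, and KnownClusterBlast points you to characterised relatives. Do this for all eight strains, and for those relatives wherever their DNA is available, since published annotations can have the same hole. Keep their curated names and functions.

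Next, match genes by protein similarity and order. Bring back your Prokka locus tags by coordinates and strand, marking anything only one method found.

Then challenge every absence. Search the assembly with tblastn, and look between the expected neighbours. Is there a gene-sized space holding only a tRNA? Read Prokka's log for excluded coding sequences, or rerun it with `--cdsrnaolap`. A complete reading frame with close homologues in the same position favours the gene. Doubt the tRNA if it sits antisense inside that frame, has mismatched stems, and has more conventional counterparts elsewhere in the genome.

Finally, label each gene present, present with an annotation conflict, disrupted, absent, or, where the sequence runs out too soon, unresolved. Choose your constructs from the oxidising enzymes that are intact in red strains and absent or disrupted in yellow ones.

We don't know how often this omission happens, so compare both sets of calls yourselves. And remember that an intact frame doesn't guarantee a working enzyme.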